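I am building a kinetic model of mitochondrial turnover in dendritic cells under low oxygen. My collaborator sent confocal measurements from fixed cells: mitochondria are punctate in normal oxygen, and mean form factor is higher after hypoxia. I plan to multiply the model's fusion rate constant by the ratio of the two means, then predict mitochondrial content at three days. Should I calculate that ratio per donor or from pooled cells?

Neither ratio gives a fusion rate, and either could push your model in the wrong direction. Form factor equals perimeter²/(4π × area). Puncta start near the lower bound of 1, so a bud forming during fission raises the value just as lengthening does.

First ask your collaborator to confirm that baseline and inspect the high scorers for lobes or touching fragments. Then obtain the constraint you need most, which is size from electron microscopy at the matching time. Collect maximum edge-to-edge diameters for roughly 100–150 profiles per oxygen level across several donors. Compare complete distributions and donor averages, allowing for arbitrary section angles.

If hypoxic profiles are smaller, make the model reproduce net fragmentation. If they are longer and tubules are continuous, make it reproduce net elongation. Until then, run both scenarios, since the budding explanation has little direct evidence behind it.

Separate rate constants require counting events in live cells. Check your three-day prediction against mitochondrial DNA copy number or citrate synthase activity.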